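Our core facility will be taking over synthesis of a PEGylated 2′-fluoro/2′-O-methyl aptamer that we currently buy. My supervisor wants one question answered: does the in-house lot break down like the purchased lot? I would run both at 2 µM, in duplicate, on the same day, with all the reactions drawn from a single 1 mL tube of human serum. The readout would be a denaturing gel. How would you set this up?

A serum half-life reflects the serum as well as the aptamer. With this chemistry it can differ more than tenfold between human sera, and PEG does not guarantee protection. You would need several sera to judge whether the molecule is durable enough to develop. Your supervisor is asking only whether two lots match, and every reaction comes from the same tube, so both lots face equally harsh conditions.

Mix the thawed serum before dividing it. Check both stock concentrations, add each lot to 2 µM and keep the serum fraction equal. Incubate at 37 °C, taking samples immediately, after 15 minutes and after 1, 4 and 24 hours. Load corresponding samples in neighbouring lanes and express each intact band as a fraction of its starting intensity.

Compare the whole curves, using your duplicates to gauge experimental noise. Estimate half-lives where the curves fall below one half, and otherwise give lower bounds, which cannot rank the lots. Use the one tube as planned, and report the result as a lot comparison in that serum.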